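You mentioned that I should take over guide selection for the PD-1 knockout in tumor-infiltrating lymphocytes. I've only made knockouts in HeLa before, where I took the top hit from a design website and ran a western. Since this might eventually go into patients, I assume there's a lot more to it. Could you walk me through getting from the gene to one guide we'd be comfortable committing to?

I'd screen about six guides, take two or three through specificity testing, and commit to one with a backup.

Start with CRISPOR or CRISPick on PDCD1 exons 1 and 2, upstream of the transmembrane region. Drop guides overlapping common variants or with close matches in coding or cancer genes. Include a clinically used guide as a benchmark.

Screen in activated healthy donor T cells to spare your TILs. Electroporate RNP two to three days after CD3/CD28 stimulation, starting around 40 pmol Cas9 and 100 pmol chemically modified sgRNA per million cells. Use the nuclease you'd manufacture with, preferably high-fidelity, because rankings can change.

Sequence the target after three to five days, aiming for roughly 80% frameshifts across three donors. Replace the western with flow cytometry 24 to 48 hours after restimulation, alongside mock-edited cells, since resting cells can look negative without any editing.

For the finalists, combine GUIDE-seq or CHANGE-seq with variant-aware prediction, then deep sequence candidate sites in edited and control T cells to about 0.1%. Keep sites found only by prediction, since a cell-line screen can miss sites edited in primary cells. Check large deletions, translocations and chromosome 2 loss too. If rearrangements are troublesome or you'll add more knockouts, consider base editing.

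Finally, confirm editing, expansion and tumor killing in TILs from about three patients, measuring again after rapid expansion. Choose the cleanest guide that works consistently, even if another edits slightly better.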